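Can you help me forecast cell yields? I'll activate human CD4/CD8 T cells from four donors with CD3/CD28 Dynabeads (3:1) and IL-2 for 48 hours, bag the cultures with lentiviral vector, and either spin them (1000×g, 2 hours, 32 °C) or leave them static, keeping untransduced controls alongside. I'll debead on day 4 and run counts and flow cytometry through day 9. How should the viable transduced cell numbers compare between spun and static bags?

Your yield is total viable cells multiplied by the fraction transduced, so the question is whether spinning costs more cells than it gains in transduction. The beads deserve a look because, besides stimulating, they are dense particles that could press into cells. Roughly, a 4.5 µm bead exerts 0.3 nanonewtons at 1000×g, or about one nanonewton for three. That can deform a T cell, but is comparable to forces these cells generate themselves. Spread across a bag wall, the sediment is also shallow. To cancel a 1.5-fold transduction gain, you would need to lose an extra third of the cells, which is unlikely from that load.

Two hours at 32 °C outside the incubator will briefly slow growth and may let the pH drift, but this is small against a week of expansion, provided the bags are properly supported and resuspended afterwards. Debeading can also discard cells still attached to beads. Spinning could tighten those contacts, but two further days of culture and thorough mixing should leave similar losses in both arms.

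I would expect similar viability and expansion, with more viable transduced cells in the spun bags through day 9, roughly in proportion to their higher transduction. As a rough planning figure, use 1.2 to 2 times the static yield at a subsaturating vector dose, shrinking towards parity if static transduction is already high. Base the comparison on days 7 to 9, when expression has stabilised. You can leave the beads in for the spin.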